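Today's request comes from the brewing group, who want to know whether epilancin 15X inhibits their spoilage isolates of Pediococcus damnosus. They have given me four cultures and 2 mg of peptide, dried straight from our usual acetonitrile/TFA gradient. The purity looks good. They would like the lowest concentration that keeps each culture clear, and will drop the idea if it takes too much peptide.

A weak result would end this project, so I need the peptide in the right salt form. Drying removed the free TFA, but the positive charges still carry trifluoroacetate. That can make this lantibiotic seem much less active, even when there is too little to trouble the cells themselves.

I will book five days on the freeze dryer. After saving a small sample, I will take up the rest in about 6 mL of 2 mM HCl, freeze it in liquid nitrogen and dry it overnight. That whole cycle must happen at least three times, so that TFA escapes and chloride takes its place. Much stronger acid would put the dehydroamino acids at risk. Sterile water goes in after the last drying, and I will quantify that stock because both recovery and salt mass affect it.

I cannot say how much the MICs will shift for Pediococcus. Replicate dilutions of the saved sample at the same molar concentrations will let me check, although one twofold difference could just be noise.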